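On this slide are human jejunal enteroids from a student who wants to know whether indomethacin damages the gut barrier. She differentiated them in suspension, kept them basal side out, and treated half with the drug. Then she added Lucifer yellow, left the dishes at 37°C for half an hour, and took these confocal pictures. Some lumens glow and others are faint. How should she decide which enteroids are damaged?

Notice which way the cells face. Their apical membranes line a closed cavity, so their efflux pumps empty into it. In warm, differentiated cultures, Lucifer yellow can be carried inside, probably by BCRP, and good junctions keep it there. Those glowing enteroids may be perfectly healthy.

She needs to ask whether they hold their dye. Have her preload at 100 micromolar for about thirty minutes, then follow roughly forty enteroids for ninety minutes in medium containing calcium. Divide each lumen's intensity by that of the bath beside it. Divide that ratio by its value when loading ended, and you have retention.

Next she opens the junctions with EDTA, in excess of the divalent cations, and looks thirty minutes later. An intact enteroid is one that filled, stayed bright and now dims. Her cutoff belongs between the untreated and EDTA populations. One that never filled could be leaking or just pumping poorly.

The evidence is slim, and not every lab sees this. She should confirm accumulation in her untreated cultures and test whether Ko143, a BCRP inhibitor, reduces it.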